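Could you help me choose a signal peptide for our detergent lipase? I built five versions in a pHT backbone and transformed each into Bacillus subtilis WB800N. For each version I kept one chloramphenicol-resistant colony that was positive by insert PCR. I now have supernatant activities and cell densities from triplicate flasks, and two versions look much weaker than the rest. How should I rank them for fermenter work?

Ranking by activity per cell density is customary, but it assumes comparable gene dosage, which insert PCR cannot establish. WB800N inherited WB800's chromosomal pBR322 derivative, including bla, the ColE1 origin, partial tetA, and cat, now interrupted by neo. Your vectors can recombine there, leaving resistant, PCR-positive clones without free plasmid. Backbone primers would amplify even the empty host.

First, run uncut and digested minipreps from lysozyme-treated clones beside the original plasmids and a host preparation. Rank only clones with free, correctly digesting plasmid, and remake the others, or move all five into remnant-free KO7. Weak activity alone does not prove integration.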